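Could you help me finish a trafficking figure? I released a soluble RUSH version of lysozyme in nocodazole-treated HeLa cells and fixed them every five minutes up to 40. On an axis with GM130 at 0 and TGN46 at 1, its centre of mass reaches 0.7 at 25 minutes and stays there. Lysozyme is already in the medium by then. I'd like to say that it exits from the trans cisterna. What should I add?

Your lysozyme may already be concentrating in the trans-Golgi network (TGN). A centre of mass weights each position by its share of cargo, so 30% newly arrived at the cis face and 70% in the TGN also reads 0.7. Imaging more stacks won't separate these explanations, but three experiments can.

1. Chase for at least 60 minutes, until the ER is empty but Golgi signal is still measurable. Add galactosyltransferase as a trans marker and see whether lysozyme overtakes it.
2. Do immunogold electron microscopy at 30 minutes. Orient more than 15 stacks by GM130, and score the percentage of gold in each cisterna and the tubulovesicular TGN. Peaks at both ends would expose a misleading average.
3. Insert a furin site that gives a clear size shift, then blot lysate and medium over time. Mostly intact cellular protein with only cleaved secreted protein supports TGN passage, although furin also acts after the Golgi.

Conclude passage if all three agree. Results differ between laboratories, so your construct needs these checks. For now, report cis-to-trans progression, with TGN passage likely but untested.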